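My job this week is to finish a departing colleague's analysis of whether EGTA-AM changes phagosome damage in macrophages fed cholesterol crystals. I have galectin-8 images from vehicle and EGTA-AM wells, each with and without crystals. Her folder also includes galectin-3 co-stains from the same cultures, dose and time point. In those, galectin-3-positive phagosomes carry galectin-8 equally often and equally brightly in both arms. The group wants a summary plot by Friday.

Can I trust galectin-8 with a chelator present? Its recruitment can need local Ca²⁺ leakage, and fast buffering by BAPTA-AM can hide damaged compartments, making galectin-3 the better measure. But EGTA-AM is slower, and her co-stains show that damaged phagosomes recruit galectin-8 normally under these exact conditions. I will keep it as my readout.

I will count galectin-8-positive phagosomes per cell, subtract each arm's crystal-free mean, and plot the differences for vehicle and EGTA-AM, paired by independent culture.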